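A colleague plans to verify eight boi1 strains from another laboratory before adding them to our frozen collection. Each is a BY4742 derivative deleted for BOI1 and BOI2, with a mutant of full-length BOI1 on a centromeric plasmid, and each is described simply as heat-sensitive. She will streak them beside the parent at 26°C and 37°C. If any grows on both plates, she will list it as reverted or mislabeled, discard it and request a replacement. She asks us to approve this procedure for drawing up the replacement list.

The replacement list would be unreliable, because a correct strain can fail her test. In this background, some plasmid-borne mutants of full-length BOI1 grow at 26°C, fail at 35°C and grow quite well at 37°C. She would discard such a strain, trouble the senders for another, and get the same result from the replacement. Her plan assumes that a mutant able to grow at 37°C must also grow at every milder temperature, and these alleles break that assumption.

The essential correction is to judge the strains at 35°C. The revised procedure is as follows.

1. Recover all eight strains and the parent at 26°C, and freeze stocks before testing or discarding anything.
2. Measure the temperature on the incubator shelves. An incubator set to 35°C that runs warm could make an authentic mutant look healthy.
3. Bring the cultures to equal density and spot identical serial dilutions on three matched plates, with the parent on each.
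4. Incubate one plate at 26°C, one at 35°C and one at 37°C, and score them after two days.
5. Accept a strain as heat-sensitive if it grows at 26°C and fails at 35°C while the parent grows well. Growth at 37°C does not count against it.
6. Note a reversed response wherever the mutant grows clearly better at 37°C than at 35°C and the parent grows well at both. Only some alleles do this, so a strain that fails at both temperatures is also acceptable.
7. Enter in the collection record the temperatures at which each strain actually failed. The bare description "heat-sensitive" would invite the next user to pick 37°C untested.

If a strain grows like the parent on all three plates, she should ask the senders for their exact test conditions and check its plasmid. We approve the procedure with the 35°C plate added, and no strain should go on the replacement list merely for growing at 37°C.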